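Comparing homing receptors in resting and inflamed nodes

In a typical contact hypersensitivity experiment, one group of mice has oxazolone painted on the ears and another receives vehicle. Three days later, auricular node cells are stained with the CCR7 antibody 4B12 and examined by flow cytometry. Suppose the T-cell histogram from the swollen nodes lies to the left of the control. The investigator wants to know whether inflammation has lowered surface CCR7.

The shift alone cannot answer this question. Bound chemokine, particularly CCL19, can obstruct 4B12, so a cell may look dim with all its receptors still in place.

To separate these possibilities, divide each mouse's chilled cells into two portions before staining. Treat one with ice-cold 0.2 M acetic acid containing 0.5 M NaCl to release ligand, and mock-treat the other. Neutralize promptly with excess cold buffered medium, wash twice and stain identically, including viability and fluorescence-minus-one controls.

Masking has not been seen consistently across laboratories, so test it on control cells loaded with CCL19 on ice. Try exposures of 15–60 seconds, keeping the shortest that restores staining without harming viability, lineage markers or the signal of unloaded cells.

For matched subsets, the masked fraction is roughly 1 − S(mock)/S(acid), where S is the background-subtracted median. A rise to the washed vehicle level suggests occupancy, whereas a falling vehicle signal suggests acid injury. Any remaining gap calls for permeabilized staining and mRNA analysis, because stripping cannot expose internalized receptor.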